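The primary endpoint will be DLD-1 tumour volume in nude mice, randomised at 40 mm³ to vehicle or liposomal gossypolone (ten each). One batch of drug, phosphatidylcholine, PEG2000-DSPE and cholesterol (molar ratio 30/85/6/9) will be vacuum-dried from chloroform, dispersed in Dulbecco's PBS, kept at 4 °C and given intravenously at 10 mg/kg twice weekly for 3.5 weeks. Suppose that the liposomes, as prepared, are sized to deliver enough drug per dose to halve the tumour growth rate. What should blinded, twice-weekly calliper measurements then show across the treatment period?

I am given that the fresh liposomes deliver enough drug to halve the growth rate, so what I need to decide is whether the last injections will resemble the first. One batch has to last about 25 days and seven doses.

Could the particles aggregate or fuse in the refrigerator? To matter, they would have to enlarge enough to be cleared faster or enter tumours poorly, probably reaching a few hundred nanometres, and do so early enough to affect several doses. Here, about 6% of the lipid is PEG2000-DSPE, a standard level for steric stabilisation. The bilayer also contains some cholesterol, Dulbecco's PBS is near neutral, and storage is cold without freezing. I would expect little size change over a few weeks, and phospholipid hydrolysis should also be slow.

I also wonder about losing drug from the bilayer, because the loading is high, at roughly 23 mol%. However, gossypolone is lipophilic, and a closed vial of buffer offers no sink comparable to plasma. Crystallisation or degradation remains possible, but would have to remove a substantial fraction to alter the result, and nothing here points to that. Protecting the batch from light and checking size and drug content at the start and end would be sufficient.

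I therefore expect the two groups to start together at 40 mm³ and separate progressively, with treated tumours continuing to grow at about half the control rate throughout dosing. Calliper error may obscure the gap for the first week or so. With roughly exponential growth, the doubling time should double, so the final volume need not be half the control's. As a rough illustration, if controls reach 640 mm³ after four doublings, treated tumours should reach about 160 mm³ after two. I would expect sustained slowing, without regression or a late loss of effect from storage.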